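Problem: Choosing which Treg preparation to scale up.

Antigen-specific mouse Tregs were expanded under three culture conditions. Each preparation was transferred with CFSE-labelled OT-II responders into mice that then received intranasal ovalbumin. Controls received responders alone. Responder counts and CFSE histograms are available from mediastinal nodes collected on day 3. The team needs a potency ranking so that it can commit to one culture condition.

Action: Postpone the ranking. Antigen-specific Tregs seem to keep divided responders in the node while control responders emigrate. A potent preparation can therefore leave more cells and dimmer CFSE there, and finish last.

Repeat all arms on days 3, 4 and 5, using at least three to five mice per arm per day. Shift those days if a responder-only pilot shows that they miss early division, splenic arrival or the decline in the node. Record absolute responder numbers, excluding Tregs, and CFSE profiles in the mediastinal node, spleen, lung and a non-draining node.

Favour the preparation that reduces division and numbers across sites over time. A surplus in the node alongside a shortage in spleen and lung suggests retention and should not disqualify it. Check death with Annexin V and a viability stain, and Th1 homing with CXCR3.

Evidence for retention is indirect. To test your ranking, repeat it with daily FTY720 from just before challenge to block egress, confirming that divided responders are nearly absent from the spleen.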